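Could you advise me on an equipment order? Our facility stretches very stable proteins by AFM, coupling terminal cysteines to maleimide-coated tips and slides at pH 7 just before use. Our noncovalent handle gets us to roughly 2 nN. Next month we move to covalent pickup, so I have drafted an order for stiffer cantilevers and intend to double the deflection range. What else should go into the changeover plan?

Hold the order, because your top forces are more likely to fall. Your current handle releases and lets the same anchors be loaded many times. That probably toughens them, since force promotes hydrolytic opening of the succinimide ring. Covalent pickup spends each tether in one pull, while its rings are mostly still closed.

1. Audit the linkages on tip and slide. Either fresh adduct can cap the force.
2. Run a trial with your existing cantilevers and range. Evidence for the drop is sparse, and its size must be measured.
3. Select single tethers by their fingerprint, then compare medians and upper percentiles at equal loading rates (retraction speed times the force versus piezo displacement slope just before rupture).
4. Retain the noncovalent handle for your most demanding samples. Where covalent attachment is essential, try another chemistry at both ends, gentle pre-stretching, or mildly alkaline hydrolysis after conjugation. Validate your choice, including whether the protein stays folded.
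5. Run one construct with and without hydrolysis. Improvement implicates closed rings, while no change suggests incomplete treatment or another fragile link.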